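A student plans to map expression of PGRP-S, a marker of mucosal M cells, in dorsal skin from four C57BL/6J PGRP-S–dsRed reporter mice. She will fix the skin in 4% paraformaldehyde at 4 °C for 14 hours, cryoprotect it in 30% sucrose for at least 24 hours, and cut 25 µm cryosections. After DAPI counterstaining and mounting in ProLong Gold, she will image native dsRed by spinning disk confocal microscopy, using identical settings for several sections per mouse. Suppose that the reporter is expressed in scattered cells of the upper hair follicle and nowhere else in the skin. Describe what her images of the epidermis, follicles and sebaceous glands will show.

Native dsRed survives paraformaldehyde fixation and cryosectioning well. Hair shafts, sebum and fixed tissue can also fluoresce, but to confuse the map they would have to resemble individual labelled cells. Shafts are elongated and lack nuclei, while gland and fixation background is generally diffuse and weaker in red than in green. Confocal sectioning with DAPI readily separates these from red cytoplasm around a nucleus.

Her images will therefore show scattered, distinctly red cells in the upper follicle epithelium of all four mice, although some sections will miss them. The epidermis between follicles, the lower follicles and the sebaceous glands will show blue nuclei and only background red, with occasional glowing shafts.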